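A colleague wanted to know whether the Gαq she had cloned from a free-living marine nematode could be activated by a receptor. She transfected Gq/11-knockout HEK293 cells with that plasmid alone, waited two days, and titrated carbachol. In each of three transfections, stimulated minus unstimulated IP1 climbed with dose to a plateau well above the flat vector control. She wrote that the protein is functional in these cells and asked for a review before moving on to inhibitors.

The Gαq plasmid alone already gives a reproducible, dose-dependent rise above vector, and that settles the matter. Some nematode Gαq proteins give no signal in this host unless the chaperone RIC-8A and additional M3 receptor are both present, so a flat curve would have called for adding the pair together. Experience differs among laboratories, which is why each protein should be checked against its own control, as hers was. Her conclusion stands. She should keep the transfection as it is and choose the carbachol dose for inhibitor tests from her curve.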